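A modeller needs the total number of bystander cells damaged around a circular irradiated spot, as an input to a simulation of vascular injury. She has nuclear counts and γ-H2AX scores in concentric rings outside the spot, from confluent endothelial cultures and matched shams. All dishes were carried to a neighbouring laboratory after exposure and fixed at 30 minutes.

Most people would first sum N(r)[p(r) − b(r)] over the rings, where N counts nuclei, and p and b are the positive fractions in exposed and sham dishes.

Consider, however, how p arises. Cells appear to receive messengers and release fresh ones, sustaining a relay through the still fluid above them. Undisturbed, this adds an excess s(r), giving p = b + s. Carrying probably dilutes those messengers, removing an amount L(r), and may shift the background to b′. Hence p′ = b′ + s − L.

A carried sham has no radiation-induced relay and measures only b′. Subtraction therefore leaves s − L, and the total falls short by ΣN(r)L(r). Outer rings contain the most cells, so distant losses weigh heavily.

To obtain s, keep dishes and shams warm and motionless until fixation at 30 minutes, then give the simulation ΣN(r)s(r). Estimate L as stationary excess minus carried excess over predefined rings. The evidence is too slight to supply L in advance, so without this measurement, label the total a probable underestimate.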